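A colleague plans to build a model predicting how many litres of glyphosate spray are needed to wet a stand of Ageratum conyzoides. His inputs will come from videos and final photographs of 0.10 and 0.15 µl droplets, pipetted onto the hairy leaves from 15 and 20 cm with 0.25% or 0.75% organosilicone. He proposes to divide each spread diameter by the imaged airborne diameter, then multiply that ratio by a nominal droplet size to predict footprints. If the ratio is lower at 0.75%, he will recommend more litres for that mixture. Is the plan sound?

The recommendation could come out backwards. In pipetted glyphosate droplets on Ageratum, the 0.75% mixture has the lower ratio yet finally wets around a tenth to a third more leaf. His model would turn that advantage into a penalty.

Some of these droplets contain air bubbles, more often at the higher concentration. Bubbles enlarge the airborne diameter, which is the leading explanation for the lower ratio. Multiplying by a nominal size would carry any such error into every predicted footprint, and converting to area would square it.

Before modelling, he should film about 20 droplets of each mixture at 0.15 µl from 20 cm, his largest volume and height. He should inspect them for bubbles and compare their diameters with Dₗ = (6V/π)^(1/3), where V is liquid volume. The expected value is 0.660 mm.

Clear droplets of that size mean his ratio can stay in any part of the model that describes impact. Clear droplets of another size call for checking the image scale and weighing a batch. If there are bubbles, the first thing to try is excluding the affected droplets or altering the dispensing, then comparing areas at a weighed volume. He could also try Dₗ as the divisor, though that leaves any effect of air on the landing untouched. If the spray being modelled is itself bubbly, those droplets should stay in.

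The coverage input should be footprint area, traced at equal liquid volume, release height and time after settling. This does not excuse him from the inspection, because bubbly droplets can land as films that burst across a wide patch and could make a mixture look too good. For calculating drag, the imaged diameter remains correct.

The model should go forward with measured area per microlitre in place of the footprints predicted from the ratio.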